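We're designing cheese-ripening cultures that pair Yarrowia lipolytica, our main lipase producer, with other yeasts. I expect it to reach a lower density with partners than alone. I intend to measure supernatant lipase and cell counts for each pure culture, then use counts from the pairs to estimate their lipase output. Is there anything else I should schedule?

Schedule a density check first. Grow Yarrowia alone in triplicate to its pure-culture density, its paired density and an intermediate one, holding substrate and harvest time constant. Divide activity by count.

With Bacillus and Paenibacillus amylase, activity isn't proportional to count, and weighting by count predicts much worse than adding monoculture rates. If repression by breakdown products is responsible there, something similar could affect your lipase.

Scale Yarrowia by count only when the three quotients roughly agree. Failing that, add the pure-culture rates unweighted and verify the totals on a few pairs.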